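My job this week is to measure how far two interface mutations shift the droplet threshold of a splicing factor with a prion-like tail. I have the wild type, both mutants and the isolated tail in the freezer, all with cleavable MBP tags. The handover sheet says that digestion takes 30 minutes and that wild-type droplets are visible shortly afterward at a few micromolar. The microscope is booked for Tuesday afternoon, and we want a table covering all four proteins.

One afternoon will not do. The sheet describes the wild type, but my schedule has to suit the weakest construct. The mutants and bare tail could sit fully cleaved and clear for 10–12 hours before condensing, probably through slow nucleation. If I scored them after two hours, I could exaggerate the mutations' effects or wrongly call the tail unable to condense. Even a monomer peak on gel filtration would not rule that out.

On Monday I will concentrate the weak constructs with MBP still attached, aiming for series that reach at least 300 µM. That evening I will add protease, seal the chambers immediately so they cannot dry down, and leave them at 20°C. Spare aliquots will go on a cleavage gel.

I will move my booking to image all four at 14 hours and again at 24, since overnight does not guarantee equilibrium. If lower wells keep turning positive, I will wait longer. After checking for round droplets rather than fibrils, I will tabulate the highest clear and lowest positive concentrations at one common time, labeled as apparent thresholds with time, buffer and temperature.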